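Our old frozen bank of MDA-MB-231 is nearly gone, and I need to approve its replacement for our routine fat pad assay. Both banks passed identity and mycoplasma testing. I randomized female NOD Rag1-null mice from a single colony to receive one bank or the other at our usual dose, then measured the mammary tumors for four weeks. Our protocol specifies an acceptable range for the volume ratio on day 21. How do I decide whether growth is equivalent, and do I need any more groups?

The groups you have are the right ones. Additional flank groups become important when you compare hosts, such as different strains or a stromal knockout and its control, because a host effect can be visible at one implantation site and undetectable at another. Your mice share one strain, genotype and colony, so there is no host contrast for the site to conceal. You also tested the cells in the assay where they will be used.

Carry on with the standard analysis. Work out each volume as length × width²/2, and fit a mixed model of log volume with bank, day and their interaction as fixed effects and mouse as a random effect. Back-transform the day 21 contrast to get the ratio of new bank to old, with its confidence interval. Report failed engraftments and early removals for each bank as well.

Approve the new bank for this assay if the interval sits entirely inside your protocol's range. A large P value alone is insufficient, since noisy measurements can produce one too.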